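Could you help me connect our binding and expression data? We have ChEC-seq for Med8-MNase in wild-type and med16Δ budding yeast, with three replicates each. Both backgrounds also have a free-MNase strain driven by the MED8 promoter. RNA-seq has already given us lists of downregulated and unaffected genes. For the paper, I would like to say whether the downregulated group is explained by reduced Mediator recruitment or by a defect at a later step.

Your free MNase is transcribed from a Pol II promoter in cells with altered Mediator. The deletion could therefore change how much control enzyme is made, as well as how readily it cuts chromatin. Such differences can survive depth scaling. If upstream control signal doubles, a fusion/control ratio reports half the binding when none was lost, and you would wrongly blame recruitment.

Begin with western blots of Med8-MNase and free MNase in both backgrounds, and overlay the depth-scaled control tracks. If levels or tracks differ, use each library's transcription end sites (TESs) as its reference. They are accessible, should lack Mediator, and received the same enzyme dose and digestion as the promoters.

1. For each gene, sum the 500 bp upstream of the transcription start site, respecting strand, to get U. Sum the 500 bp centered on its TES to get T.
2. Convert both to counts per million and average concordant replicates.
3. Exclude genes below the TES count at which replicate ratios become unstable.
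4. Calculate E = log2(U/T) per strain, then D = E(med16Δ) − E(wild type).
5. Plot E for free MNase alongside, without dividing by it or subtracting it. It should be low and similar in both backgrounds, with wild-type Med8 clearly above it.
6. Compare E between genotypes within each RNA-seq group using a Wilcoxon rank-sum test.
7. Repeat without TES windows that overlap a neighbor's bound upstream region.

Negative D concentrated in the downregulated group supports reduced recruitment, unless the control shifts as much or the fusion is less abundant. D near zero is compatible with a later defect, although small losses can be missed.

This approach fails if Med8 binds gene ends or the deletion selectively changes their accessibility. Its validation is limited, so keep your claim to gene groups and confirm it by ChIP.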